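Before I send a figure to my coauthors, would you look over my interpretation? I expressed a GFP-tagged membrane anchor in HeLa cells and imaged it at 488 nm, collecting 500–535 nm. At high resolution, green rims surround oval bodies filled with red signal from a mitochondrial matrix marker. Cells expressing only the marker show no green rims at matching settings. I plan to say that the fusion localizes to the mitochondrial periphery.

Your interpretation is reasonable. A green rim around a red body needs lifetime or spectral verification when that body is a chloroplast, whose autofluorescence can mimic a labeled envelope. HeLa cells have no chloroplasts, so that concern does not apply, and your marker-only control covers ordinary background and bleed-through. Go ahead with the usual figure. Show both channels and their merge, add a line profile with green peaks flanking the red matrix, and include the control at equal contrast. Then report localization to the mitochondrial periphery as planned.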